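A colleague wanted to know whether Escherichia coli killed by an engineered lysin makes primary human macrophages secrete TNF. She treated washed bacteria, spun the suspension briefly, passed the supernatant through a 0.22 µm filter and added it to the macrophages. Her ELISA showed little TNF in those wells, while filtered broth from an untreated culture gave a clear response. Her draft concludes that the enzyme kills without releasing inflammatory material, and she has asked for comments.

The conclusion is premature, because the filter may have removed the stimulus. Lysins may clump bacterial debris into particles too large to pass, and her lysin-free broth control cannot reveal that. She should repeat the ELISA with unfiltered supernatant, first plating 100 µL with the lysin neutralized and requiring no colonies after at least a night at 37°C. A filtered portion of the same sample belongs alongside, purely for comparison. Evidence for this loss is narrow, so that pair is her check. If the filtrate induces less TNF, she should report the unfiltered result.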